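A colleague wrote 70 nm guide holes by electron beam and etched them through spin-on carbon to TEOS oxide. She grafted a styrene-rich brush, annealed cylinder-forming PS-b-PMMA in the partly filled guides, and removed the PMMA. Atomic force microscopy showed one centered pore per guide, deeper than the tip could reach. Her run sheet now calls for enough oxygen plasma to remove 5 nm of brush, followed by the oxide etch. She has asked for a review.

The oxygen step is probably much too short. A brush that makes carbon PS-wetting can leave TEOS PMMA-wetting. The floor then collects its own PMMA layer, the attached PS blocks pile up above it, and the cylinder ends on that PS. Tens of nanometers of polymer may lie below each pore, where the tip cannot detect it.

Before etching, she should coat brushed and bare coupons of both materials with lamellar PS-b-PMMA at 1.25 times its period, anneal them, and inspect them optically. With PS at the free surface, islands mean PS wetting and holes mean PMMA wetting. Bare oxide provides the PMMA-wetting reference. Islands on brushed carbon together with holes on brushed TEOS predict a thick plug.

She should then measure the polymer under a developed pore by cross-sectional TEM. That thickness divided by the in-hole etch rate, plus overetch, gives the time for a directional oxygen plasma. Provided enough mask survives, the pattern can still transfer well, which she can confirm by stripping the mask and measuring the oxide holes.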